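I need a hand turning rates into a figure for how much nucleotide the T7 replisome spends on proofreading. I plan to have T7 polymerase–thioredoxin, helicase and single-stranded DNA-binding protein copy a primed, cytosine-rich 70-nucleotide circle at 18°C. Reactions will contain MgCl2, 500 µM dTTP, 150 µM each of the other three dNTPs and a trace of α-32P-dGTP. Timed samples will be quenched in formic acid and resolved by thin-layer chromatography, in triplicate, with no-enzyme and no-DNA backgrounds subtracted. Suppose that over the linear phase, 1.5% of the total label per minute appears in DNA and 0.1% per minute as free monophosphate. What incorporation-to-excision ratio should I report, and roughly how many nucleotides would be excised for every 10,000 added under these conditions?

Report an incorporation-to-excision ratio of about 15:1, which is roughly 670 nucleotides excised for every 10,000 retained in DNA, measured with dGTP as the tracer at 18°C.

Both rates are fractions of the same labelled pool, so specific activity cancels and the ratio is 1.5/0.1 = 15. With 150 µM dGTP, they correspond to 2.25 µM per minute of stable incorporation and 0.15 µM per minute of dGMP release. Each excised nucleotide first had to be added, so if you mean all addition events, the fraction removed is 0.1/1.6, or 6.25%. That is one in 16, or about 625 per 10,000 additions. State which denominator you use.

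The label follows only guanine, so it is reasonable to ask whether another tracer would give a very different figure. That would require excision to depend strongly on base identity. However, one removal in 16 is far above the polymerase's misincorporation frequency, so nearly all of this signal represents correctly paired nucleotides removed when the primer end visits the exonuclease site, which accepts all four bases. Local sequence can shift that frequency somewhat, but your cytosine-rich template makes guanine a large share of the product, so you are directly sampling much of the synthesis. As a rough illustration, if guanine were half the product and all the other bases were excised at half or twice its frequency, the overall figure would be about 500 or 1,000 per 10,000. The scale of the cost would be the same.

Your backgrounds account for monophosphate in the stock and for DNA-independent breakdown, while any dGTP hydrolysed by the helicase yields dGDP, which TLC separates from dGMP. You can therefore estimate that proofreading consumes about 6% of the nucleotides the polymerase uses under these conditions, with the uncertainty taken from your triplicate slopes.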